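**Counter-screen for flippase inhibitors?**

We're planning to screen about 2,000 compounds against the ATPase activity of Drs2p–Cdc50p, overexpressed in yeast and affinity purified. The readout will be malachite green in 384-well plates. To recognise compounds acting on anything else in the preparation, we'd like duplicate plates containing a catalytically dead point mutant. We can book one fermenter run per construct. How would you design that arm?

**Best answer**

You need a sample that has lost one ability and is otherwise unchanged. That is harder than it sounds, because properties that rest on the same structure tend to be lost together. Brain imagers meet this when they strip lipids from tissue to learn how much MRI contrast lipids supply. The tissue also swells and can lose iron, so the answer probably comes out too high.

Your mutation is the stripping step, and what can go along with catalysis is expression. You could run short for the duplicate plates. They could also lack any contaminant that copurifies with the complex, making its inhibitors look specific for Drs2p.

Which mutation does this can't be guessed from first principles. Changing the phosphorylated aspartate, D560N, leaves both Drs2p and Cdc50p very poorly expressed, so you recover little of either. Give your fermenter run to E342Q, which blocks dephosphorylation and purifies as well as wild type.

Beforehand, confirm the yield of both subunits per litre in a small batch. Assay it with and without phosphatidylinositol-4-phosphate, always including phosphatidylserine. Look for no stimulation, and a background like wild type's per volume of equivalently prepared eluate.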